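A hasty reader, seeing a plant gene's short upstream reading frame fused to the main protein in other species, would call it a misannotated fragment. Genuine regulators can have fused splice variants, however, so automatic rejection loses them.

Equally, a normal PCR band after transposon excision seems to mark a fly as unmutated. Yet it may lack detectable protein, perhaps owing to a small regulatory change elsewhere. Judging by one expected trait makes the errors fall repeatedly on the same kind of case.

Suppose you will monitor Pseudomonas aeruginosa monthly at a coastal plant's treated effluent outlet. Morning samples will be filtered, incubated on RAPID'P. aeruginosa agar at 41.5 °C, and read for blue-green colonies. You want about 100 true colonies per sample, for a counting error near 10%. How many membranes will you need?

Match the parts before calculating.

| Candidate | Requirement | True case lost |
|---|---|---|
| Reading frame | Never fused | Regulator with a fused variant |
| Fly line | Altered band | Mutant with a normal band |
| Colony | Blue-green | Target of another shade |

Extra membranes would only make the wrong count more precise. In effluent, brown-tinged colonies account for most P. aeruginosa, and unmixed blues and greens are largely other organisms.

Include blue, green, brown and mixed colonies, then confirm by restreaking directly on the same agar and incubating identically. Around a quarter fail, but almost no true ones do. Since about two thirds of the original picks are genuine, plan for 150: five membranes if each yields 30 presumptives, plus 19 plates at eight streaks each.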